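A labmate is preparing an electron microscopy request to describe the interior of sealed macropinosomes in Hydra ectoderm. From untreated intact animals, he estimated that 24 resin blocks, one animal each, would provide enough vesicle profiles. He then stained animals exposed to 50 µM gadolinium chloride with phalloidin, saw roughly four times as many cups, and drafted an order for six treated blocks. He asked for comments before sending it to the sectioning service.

The order should stay at 24 blocks for now. Sealed vesicles are his target, and the phalloidin count measures their precursors. Gadolinium markedly enriches cups in intact Hydra, yet a 20-minute dextran pulse reveals no detectable increase in filled macropinosomes. Six blocks would probably provide a quarter of the profiles he needs.

A cup that persists longer is more likely to be caught by fixation, even if it never closes. Vesicle production instead depends on how often cups start and what fraction seal.

Because uptake evidence is limited, a modest gain is possible, and he can check before paying for sections. He should pulse treated and untreated intact animals side by side with dextran, wash, relax them in 2% urethane and image promptly, as urethane is cytotoxic. He needs at least three independent preparations of about ten animals per condition, analyzed with animals nested within preparations. A pH-insensitive dextran will also reveal poorly acidified vesicles. Only a demonstrated vesicle gain justifies dividing the 24 blocks by that factor, and he should confirm the yield in the first blocks cut.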